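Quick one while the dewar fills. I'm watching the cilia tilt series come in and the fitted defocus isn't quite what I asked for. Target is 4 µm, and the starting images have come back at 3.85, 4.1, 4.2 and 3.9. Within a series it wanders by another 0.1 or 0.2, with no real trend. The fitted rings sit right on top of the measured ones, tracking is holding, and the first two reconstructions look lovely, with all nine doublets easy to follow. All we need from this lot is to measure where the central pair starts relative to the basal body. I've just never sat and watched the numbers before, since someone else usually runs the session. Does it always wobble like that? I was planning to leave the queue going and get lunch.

Yes, it always wobbles like that. Landing within 0.2 µm of a 4 µm target is good, and another 0.1 or 0.2 within a series is normal. Autofocus has some error, the focus area sits at a slightly different height from your cilium, and the fits get noisier at high tilt.

Your rings match, and CTF correction uses the fitted defocus rather than the requested value. Scatter this small won't affect where you measure the start of the central pair, especially with all nine doublets already clear.

Let the dewar finish filling, leave the queue running and get lunch.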